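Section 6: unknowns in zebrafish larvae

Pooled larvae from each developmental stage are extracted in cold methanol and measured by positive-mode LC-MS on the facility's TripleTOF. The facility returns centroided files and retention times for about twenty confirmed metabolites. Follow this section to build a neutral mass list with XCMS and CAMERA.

1. List the co-eluting adducts and fragments of the confirmed metabolites from raw spectra, including weak and early peaks. These are your benchmark, because CAMERA cannot derive a mass from [M+H]+ alone.
2. **Turn the prefilter off.** Use `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adapting the width to your peaks. The default demands three scans at 100 or above, which can delete most companions while leaving a convincing table of protonated ions. Allow for slower runs and perhaps two to three times the features.
3. Tighten the prefilter and `snthresh` only while the benchmark survives. Test the default too, since this advice rests on limited TripleTOF evidence.
4. Run `groupFWHM`, then annotate with and without `groupCorr`. Lower its cutoff if known partners separate, as their shapes need not match.
5. Trace each missing mass to an undetected ion, a split group or an absent adduct rule, because each needs a different repair.
6. Keep leftover features as possible [M+H]+ ions, since some real metabolites will remain unpaired.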